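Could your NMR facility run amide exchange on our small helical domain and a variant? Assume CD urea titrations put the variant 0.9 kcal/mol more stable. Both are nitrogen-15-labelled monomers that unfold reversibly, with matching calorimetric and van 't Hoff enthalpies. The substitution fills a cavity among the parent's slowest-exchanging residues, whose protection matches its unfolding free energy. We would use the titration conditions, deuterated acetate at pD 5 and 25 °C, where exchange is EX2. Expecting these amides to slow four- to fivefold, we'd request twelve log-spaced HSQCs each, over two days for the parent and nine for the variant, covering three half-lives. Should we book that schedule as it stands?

At 25 °C, RT is about 0.59 kcal/mol, so an extra 0.9 kcal/mol predicts about 4.6-fold slower exchange for amides that exchange through global unfolding under EX2. Three half-lives in two days implies a parent half-life of sixteen hours. The variant's would be about three days, which fits the nine requested.

That scaling would fail if these amides exchanged mainly through local openings or a partly folded state. However, their protection in the parent matches global stability, the substitution sits among them, and the matching enthalpies support two-state unfolding for both proteins. A local route could become more visible once global unfolding is suppressed, but the stabilisation is modest, and log-spaced spectra would still capture a somewhat faster decay. Using the titration conditions also removes the concern that a different solvent or temperature shifts the stability difference.

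What remains is whether the protein changes its own conditions during nine days in the tube. Self-association at NMR concentration could add protection, and aggregation could remove signal in a way that resembles exchange. Both proteins are monomeric and unfold reversibly, though, and they will spend very little time unfolded, so nothing given points to either problem. Acetate buffers well at pD 5, making drift unlikely, and the protons released by the protein are negligible beside the solvent deuterium. Chemical degradation should also be slow at this acidity and temperature.

Finally, an error of 0.2 kcal/mol in the titrations would put the slowing between roughly threefold and sixfold. Nine days would still cover at least two half-lives, enough for a useful fit.

The four- to fivefold expectation is well founded, and the schedule is very likely to measure it adequately. Book it as proposed.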